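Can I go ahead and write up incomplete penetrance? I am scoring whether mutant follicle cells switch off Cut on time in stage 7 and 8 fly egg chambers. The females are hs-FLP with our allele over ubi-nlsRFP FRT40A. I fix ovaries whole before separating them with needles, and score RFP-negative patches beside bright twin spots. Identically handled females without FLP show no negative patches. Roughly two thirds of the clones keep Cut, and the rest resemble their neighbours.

The usual approach is to take the fluorescent label as the genotype and count affected clones, and its weakness is that mislabelled normal cells make a complete defect seem partial. At your stages, that can happen when clones are labelled by actin-Gal4 and UAS-GFP, since repression by tub-Gal80 appears to become unreliable from stage 6. Your RFP comes directly from a ubiquitin promoter. There is no Gal4 to escape repression, so that stage limit does not apply.

Marker loss can also come from dissection injury, but your fixation order, twin spots and controls already address that.

Go ahead with the ordinary analysis. Divide the clones retaining Cut by all clones scored, separately for stages 7 and 8, using RFP-positive neighbours as the reference for normal timing. Give the numbers of clones, chambers and females, with an uncertainty estimate that allows for clones sharing a female. Report the phenotype as incompletely penetrant. Protein perdurance and a partial requirement for the gene are both reasonable possibilities to discuss, although these counts alone cannot distinguish them.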